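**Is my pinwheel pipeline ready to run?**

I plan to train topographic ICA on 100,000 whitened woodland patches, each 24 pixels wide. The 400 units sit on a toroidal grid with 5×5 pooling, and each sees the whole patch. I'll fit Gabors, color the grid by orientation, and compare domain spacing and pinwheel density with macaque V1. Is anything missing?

**Best answer**

You are treating a layout that the model invents as though it were a physical map. When items are arranged by similarity, neighbors resemble each other by construction, and the pattern need not survive when they are returned to their real positions.

Macaque cortex is smoothly retinotopic, so its domains should also be domains in visual space. Your grid is arranged by energy correlations and is only locally retinotopic. Distant clusters can cover the same spot with orthogonal orientations, so expect handsome pinwheels from units that are salt-and-pepper in the image. You would overstate the match to V1.

Build the map in visual space first. Drop fits whose mean absolute error exceeds 12.5% of the filter's range, and plot the rest at their fitted centers, colored by orientation, unsmoothed. Split them into four, five and then six orientation classes. For each class of M units, count centers in B equal bins, with B near M, and compute D = Σ p log(pB), where p is each bin's share. Rank D against 10,000 uniformly random sets of M points. Typical or low values count against domains. Go on to pinwheels only if D is high and also beats shuffles of orientation among the fixed centers.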